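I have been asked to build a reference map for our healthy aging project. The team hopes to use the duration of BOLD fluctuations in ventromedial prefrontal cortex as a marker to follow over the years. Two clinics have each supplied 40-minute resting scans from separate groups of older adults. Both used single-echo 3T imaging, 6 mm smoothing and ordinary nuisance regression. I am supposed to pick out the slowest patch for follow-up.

If I simply pick the slowest patch, I may be picking the worst-measured one. This cortex sits above the sinuses, where poor signal can lengthen autocorrelation. The untested explanation is that smoothing removes much of the fast thermal noise while leaving slow fluctuations from movement, breathing and drift. Signal quality could account for something like half the variation in my map, and we might spend years following it.

I will start with temporal signal-to-noise ratio (tSNR), dividing each voxel's mean, saved before denoising, by its standard deviation over time.

Then I will compute autocorrelations to about 100 seconds, going further if they are still falling. Fitting A(t) = a·exp(−bt) + c gives the time to reach 0.1 as ln[a/(0.1 − c)]/b. Fits with c ≥ 0.1 never get there, so I will flag them and try other thresholds too.

Next I will plot those times against tSNR for each clinic. Experience differs among labs, and I should establish whether the negative relationship exists in our older volunteers.

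My choice of patch rests on the following step. Within each clinic, I will fit decay time = intercept + slope × tSNR and keep the residuals. I will correlate the two residual maps and nominate a patch only if it stays slow in both. Even then, an artifact tied to anatomy could have appeared twice.

As a benchmark, I will take median curves across voxels in this region and in primary visual cortex, then see whether their order survives matching on tSNR. I will avoid proposing a normal range in seconds, since another acquisition might halve or double it.

Finally, I will rerun with less smoothing and stronger high-pass filtering. The relationship might weaken, or reverse if thermal noise dominates. Shorter times after filtering will not prove success, because filters remove slow neural activity too.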